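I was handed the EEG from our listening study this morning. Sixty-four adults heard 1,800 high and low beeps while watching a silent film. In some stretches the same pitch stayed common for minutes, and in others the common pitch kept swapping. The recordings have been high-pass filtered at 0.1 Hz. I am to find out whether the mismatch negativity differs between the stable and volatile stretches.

My first instinct is to admit only tones with five identical predecessors. That leaves 50–60 trials per tone type and phase, enough for a clear mismatch negativity. But the phase difference is smaller and about twice as noisy, and our filter leaves drift, so I could easily miss it. I will require just two predecessors in both phases, labelling pitch changes as deviants and each run's third tone as a standard. This roughly doubles my trials. Evidence for two is limited, so I will prespecify it and compare confidence intervals under five.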